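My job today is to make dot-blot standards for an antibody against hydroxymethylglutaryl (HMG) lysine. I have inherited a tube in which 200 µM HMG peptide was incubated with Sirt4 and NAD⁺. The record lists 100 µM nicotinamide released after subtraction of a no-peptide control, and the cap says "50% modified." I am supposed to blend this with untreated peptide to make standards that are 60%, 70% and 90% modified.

Every blend depends on that cap, and its figure assumes one deacylation per nicotinamide. HMG peptide makes Sirt4 split additional NAD⁺ while keeping its acyl group. The control lacked the peptide that triggers this, so subtracting it fixed nothing here.

Provisionally, I should count only about 40% of the signal. That gives 0.4 × 100 = 40 µM product and leaves 160 µM modified. The tube may therefore be 80% modified, and adding untreated peptide could never give my 60% or 70% standards.

The factor is too thinly supported to define a standard, so I need the actual composition. I will quench samples of the treated and untreated peptide with equal volumes of 0.5% trifluoroacetic acid, then quantify both forms by LC-MS against pure standards. After allowing for dilution, the HMG peptide lost should equal the product gained.

I will relabel the tube using modified / (modified + deacylated) and calculate the blends from that. If it really is near 80%, the lower standards will need synthetic unmodified peptide.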